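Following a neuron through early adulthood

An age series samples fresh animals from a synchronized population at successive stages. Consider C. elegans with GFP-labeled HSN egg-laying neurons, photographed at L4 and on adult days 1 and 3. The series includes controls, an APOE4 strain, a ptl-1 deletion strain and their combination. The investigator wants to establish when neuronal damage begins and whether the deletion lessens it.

Damage in such images arises as initially normal proximal axons acquire extra turns, diagonal stretches or anterior hooks. Discarding these as guidance errors loses the signal. Sterilize imaging animals with FUdR from mid-to-late L4, then divide abnormal axons by scored axons at each age. Avoid soma size, which the deletion itself alters. Record the less consistent blebbing, beading and loss separately, verifying missing cells by differential interference contrast. Because the supporting evidence is limited, confirm that day 3 scores follow internal hatching across genotypes in fertile siblings.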